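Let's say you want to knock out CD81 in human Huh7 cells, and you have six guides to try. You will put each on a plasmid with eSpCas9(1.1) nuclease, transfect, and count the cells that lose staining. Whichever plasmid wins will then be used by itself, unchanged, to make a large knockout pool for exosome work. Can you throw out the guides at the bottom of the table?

Ask yourselves which enzyme makes the final edit. If it were a D10A nickase with two guides, you would hold on to those poor performers, because they can work well beside a strong partner. But here the winning plasmid goes forward unchanged. It is the same nuclease with one guide, so both of its domains must cut, with no help from a second nick. Your screen is a faithful rehearsal of the real experiment. So compare the six at equal DNA against a non-targeting control, discard the weak ones, and scale up the winner.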